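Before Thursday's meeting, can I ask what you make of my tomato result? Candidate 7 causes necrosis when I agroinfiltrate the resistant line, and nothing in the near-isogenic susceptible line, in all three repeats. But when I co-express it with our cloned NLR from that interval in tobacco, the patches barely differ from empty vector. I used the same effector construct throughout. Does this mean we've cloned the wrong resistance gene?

No, not on this evidence. The tomato result is good evidence that something in the introgression recognises candidate 7, but the tobacco negative means little until you know your NLR works there.

I'd first suspect the NLR construct, through poor expression, an interfering tag or a wrong gene model. Next, tobacco may lack a compatible helper or the host protein that the NLR guards. The wrong gene is still a real possibility, particularly if the interval contains several paralogues.

The quickest test is to co-infiltrate the NLR and candidate 7 into the susceptible tomato line, at the density that already works. Include each alone, an untagged NLR if you have one, and candidate 7 on the resistant line. Necrosis only with the pair would show that you have the right gene and that tobacco is the problem. Alongside that, blot tobacco samples at two days if the NLR is tagged, and run a known recognition pair.

If the NLR is expressed but fails in tomato too, test the other paralogues, then silence or knock out your gene in the resistant line to see whether it is required.

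On Thursday, I'd say that candidate 7 reproducibly triggers necrosis specific to the resistant line, and that the receptor's identity is still being tested.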